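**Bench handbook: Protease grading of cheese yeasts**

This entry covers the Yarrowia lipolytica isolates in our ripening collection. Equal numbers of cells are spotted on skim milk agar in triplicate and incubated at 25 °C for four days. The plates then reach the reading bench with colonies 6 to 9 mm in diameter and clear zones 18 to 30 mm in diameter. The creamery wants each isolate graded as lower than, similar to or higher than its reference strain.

A visible halo is the part of the digested agar that lies outside the colony. Fast-spreading molds can overrun it, and then need a week at 4 °C after growth so that clearing can move past a stationary edge. These yeasts sit well inside their zones, so read them on day four without a cold hold.

1. Check that the plates share one recipe and depth, because nitrogen source and agar thickness affect clearing.
2. Inspect the controls. The reference should have a halo and uninoculated agar should be opaque, which shows that the medium is working.
3. Measure colony diameter C and outer zone diameter H in one sitting, since zones enlarge with time.
4. Enter both values and calculate (H − C)/2, so that colony size is not counted as halo.
5. Grade the mean width against the reference. Call differences within replicate scatter similar, because this is a coarse screen.
6. Verify any grade that affects production by assaying supernatant at ripening pH and temperature, where the enzymes may behave differently.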